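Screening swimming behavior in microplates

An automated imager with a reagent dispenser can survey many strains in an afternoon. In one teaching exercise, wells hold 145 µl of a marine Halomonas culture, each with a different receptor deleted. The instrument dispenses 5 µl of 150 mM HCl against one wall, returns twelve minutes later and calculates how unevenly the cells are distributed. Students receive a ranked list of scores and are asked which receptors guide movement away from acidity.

Each score arises from two events: acid first forms a local gradient, then spreads through the well. Here it approaches 150 × 5 / 150 = 5 mM, enough to shift weakly buffered medium substantially. A low score may therefore describe behavior in acidified medium by a strain whose escape is intact. Replicate wells, complementation and salt blanks preserve this ambiguity, and strong buffer suppresses both events together.

Titrate fresh and spent medium to measure the shift. Then move the strains to a microscope chamber containing 270 µl, and introduce a microinjection needle delivering 25–100 mM HCl at approximately 0.4 picoliters per minute. Bulk pH now stays put. Record from five seconds before entry to 30 seconds after, expressing nearby swimmer counts as percentages of their starting mean. Wild type should withdraw within about ten seconds, whereas motile, nonchemotactic cells should remain. Examine combined deletions too, including genes that scored normally, since redundant sensors escape single-gene screens.

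How widely endpoint scores mislead across species is unknown. Comparing them with the movies settles the matter for the organism at hand.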